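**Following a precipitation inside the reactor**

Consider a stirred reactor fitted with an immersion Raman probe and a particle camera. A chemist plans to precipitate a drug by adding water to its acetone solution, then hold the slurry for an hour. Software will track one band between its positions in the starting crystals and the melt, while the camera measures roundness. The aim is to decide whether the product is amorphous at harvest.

A hasty reading of these two signals could pass a crystalline batch as amorphous. A crystal form absent from the calibration can share the melt's band, as occurs in dried (S)-ibuprofen precipitate. That drug also forms wet spheres containing crystals, presumably through growth inside droplets. Neither signal should therefore be trusted for a new compound until it has been checked.

Withdraw wet samples just after clouding and at the end of the hold, taking suspension and deposits separately. Under a Raman microscope, compare each particle's whole spectrum with the crystal and melt references. Include 2850–3100 cm⁻¹, allowing for acetone bands. Then rotate the same particles between crossed polarizers, which tests for order without requiring a reference for every form. When a melt-like marker coincides with birefringence or extra or sharper peaks, stop using the software trend and confirm by powder diffraction.

Harvest the batch as amorphous only if the final sample agrees with the melt across the spectrum and reveals no order.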